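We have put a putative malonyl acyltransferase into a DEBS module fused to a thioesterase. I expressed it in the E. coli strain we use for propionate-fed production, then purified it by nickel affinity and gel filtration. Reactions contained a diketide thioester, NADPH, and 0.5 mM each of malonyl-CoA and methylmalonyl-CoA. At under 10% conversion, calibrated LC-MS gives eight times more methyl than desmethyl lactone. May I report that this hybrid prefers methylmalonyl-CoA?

The two extenders were supplied at equal concentrations to a purified enzyme, so you can read your product ratio directly. As a working model, desmethyl/methyl equals the module's selectivity multiplied by the ratio of malonyl-CoA to methylmalonyl-CoA. Your substrate ratio is one, and low conversion keeps it close to that. The hybrid therefore favours methylmalonyl-CoA about eightfold under these conditions.

An excess of methyl product can mislead when it forms inside propionate-fed E. coli, where malonyl-CoA is scarce and its competitor is plentiful. Your cells only supplied the protein, and purification removed their metabolites. Changing their feed or metabolism would add nothing to this assay.

Finish the characterization in the normal way. Repeat it with an independent protein preparation, include a reaction without enzyme, and take several early time points to confirm that the ratio is steady. Run the parent module alongside for comparison. Report the preference as belonging to the whole hybrid module, since product formation also depends on the steps after the acyltransferase has loaded its substrate.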